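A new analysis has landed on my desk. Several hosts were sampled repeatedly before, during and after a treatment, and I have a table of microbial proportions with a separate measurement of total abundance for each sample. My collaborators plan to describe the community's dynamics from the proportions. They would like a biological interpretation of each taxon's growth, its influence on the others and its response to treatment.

Before promising all three interpretations, I need to know how much the totals move. I will rescale them to an overall mean of one and find their variance. A value well under 1 is reassuring. At about 1 or beyond, I should draw no conclusions from growth rates in a log-ratio Lotka-Volterra model.

Inspecting the equation would send my suspicion to the wrong place, because load appears only in the interaction term. With large swings, treatment effects remain closest to their absolute counterparts and interactions stay fairly close, while growth rates can become entirely uncorrelated. Good forecasts would not clear them, since prediction can survive that disagreement.

To see what happens here, I will multiply smoothed proportions by scaled load and fit both versions with ridge, tuning penalties on held-out hosts. After subtracting the reference taxon's parameters from the absolute version, I will correlate growth, interactions and treatment effects separately. That check matters because the threshold rests on sparse evidence, and much larger variances are unexplored. Whatever I report will be labeled as a difference from the reference.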